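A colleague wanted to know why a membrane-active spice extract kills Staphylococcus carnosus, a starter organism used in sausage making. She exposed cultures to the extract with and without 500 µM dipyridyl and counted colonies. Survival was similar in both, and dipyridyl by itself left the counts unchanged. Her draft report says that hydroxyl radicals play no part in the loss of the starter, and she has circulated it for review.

A colony count records only the net effect of everything a chelator does to treated cells. Dipyridyl that is harmless by itself can raise the radical signal, DNA breakage and killing when a membrane-active agent is present. Her equal counts could therefore reflect irrelevant radicals, failed suppression or, in principle, protection offset by harm. For now, the report should call the role of radicals unresolved.

She should cross extract and solvent with 0, 250 and 500 µM dipyridyl in at least three independent cultures. Every condition needs counts and hydroxyphenyl fluorescein cytometry, with no-dye controls. Killing at each dose is log10(solvent count / extract count).

The deciding observation is whether fluorescence drops in co-treated cells. If killing drops too, radicals may contribute. If killing persists at baseline fluorescence, they are probably unnecessary. Without a drop, the test is inconclusive.

She should also compare both readouts with and without oxygen, omitting chelator. Dipyridyl does protect against some membrane-active agents, so only these checks will show how her extract behaves.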